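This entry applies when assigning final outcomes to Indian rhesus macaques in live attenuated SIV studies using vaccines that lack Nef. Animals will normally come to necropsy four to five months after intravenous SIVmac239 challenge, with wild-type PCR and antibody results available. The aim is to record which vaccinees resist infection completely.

1. Use PCR and serology to judge overt infection only. Node CD8+ responses to Nef occur even among animals passing both, probably through contained or cleared infection.

2. Obtain nodes and spleen from unchallenged vaccinees matched for vaccine and time since vaccination, since the signals could still be background. Pre-challenge blood is no substitute. Add naive and wild-type-infected controls, and blind everything.

3. Expose viable mesenteric node cells to challenge-specific Nef peptides (15-mers, 11-residue overlap, 5 µg/ml) for 14 hours to reveal responding cells. Stain for IFN-γ, TNF-α, IL-2 and IL-17. Score CD8+ frequencies above 0.01% after medium-only subtraction for each combination.

4. Stain spleen with KK77, because protected SIVrtTA vaccinees can show wild-type Nef there, though this remains an unquantified observation.

5. Disregard an assay for reclassification if unchallenged tissues react similarly. Record signals exclusive to challenged animals as probable controlled or cleared infection.

6. In that case, try placing stain-positive animals between complete and partial protection. T cell responses alone aren't known to justify this, so record them and retain the existing class.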